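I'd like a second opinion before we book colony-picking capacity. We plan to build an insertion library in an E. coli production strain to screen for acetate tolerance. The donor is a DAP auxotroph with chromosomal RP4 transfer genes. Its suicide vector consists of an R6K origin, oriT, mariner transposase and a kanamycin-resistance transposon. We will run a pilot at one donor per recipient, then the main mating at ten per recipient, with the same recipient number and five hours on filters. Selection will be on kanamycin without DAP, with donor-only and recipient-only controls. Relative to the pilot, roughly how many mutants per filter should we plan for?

Should ten times the donors give ten times the mutants? I doubt it. The recipient number is fixed. On a dense filter, most recipients probably touch a donor even at equal numbers. Five hours allows repeated transfer, so extra donors should give diminishing returns.

Could background inflate the count? Omitting DAP removes donors, and the R6K vector cannot replicate in a recipient lacking pir. Your controls cover donor escape and spontaneous resistance. Those risks look small.

Does the donor do anything besides deliver DNA? It competes for nutrients, which could limit recipient growth. More seriously, its transfer machinery breaches the recipient's envelope. Many simultaneous or repeated mating contacts can injure or kill a cell. This is known as lethal zygosis, and I would expect it to be a risk with RP4 when donors are in large excess.

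What normally limits that damage? A cell that acquires a complete conjugative plasmid makes an entry exclusion protein, which discourages further mating. Here the RP4 genes stay in the donor chromosome. Your vector carries no exclusion gene. A recipient that already has an insertion therefore remains exposed for the rest of the five hours, surrounded by donors.

Would the planned safeguards catch this? No. DAP selection acts after the damage is done. Neither single-strain control involves mating between the two strains. The pilot uses the gentler ratio. Even mutants per surviving recipient could look excellent while the total falls.

I would therefore budget for no increase over the pilot, and expect that the main mating may give fewer mutants per filter, possibly severalfold fewer or worse. I am confident that tenfold scaling is unsafe, but much less sure of the size of any loss. Before booking, add a ten-to-one filter to the pilot and compare absolute mutant counts. Unless it wins, keep one donor per recipient and scale up with more filters.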